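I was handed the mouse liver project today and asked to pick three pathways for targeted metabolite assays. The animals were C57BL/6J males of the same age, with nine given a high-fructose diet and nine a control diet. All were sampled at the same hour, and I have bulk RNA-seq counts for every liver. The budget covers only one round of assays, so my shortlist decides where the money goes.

The obvious move is to run default gene-set enrichment analysis (GSEA), permute the diet labels, and take the top three. But these mice are inbred, so dispersion could be low enough for signal-to-noise scores to climb with count. A few abundant liver enzymes could then make a pathway look enriched, since their huge scores vanish under shuffling. I would be buying the wrong assays.

First I'll get edgeR dispersions from the raw counts. Then I'll compute (μ1 − μ2)/(σ1 + σ2) after median-of-ratios normalization and boxplot it across 1,000-gene bins of rising abundance. Level boxes with dispersions mostly over 0.1 would let me keep the default.

If the boxes keep growing past a few tens of reads, I'll rank every expressed gene by that signed score and run preranked GSEA, unweighted, with gene-set permutation. I'll set aside hits propped up by a few high-count leading-edge genes.

That route can flatter correlated genes, and it isn't established as safer overall, so I want camera's support before I order anything.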